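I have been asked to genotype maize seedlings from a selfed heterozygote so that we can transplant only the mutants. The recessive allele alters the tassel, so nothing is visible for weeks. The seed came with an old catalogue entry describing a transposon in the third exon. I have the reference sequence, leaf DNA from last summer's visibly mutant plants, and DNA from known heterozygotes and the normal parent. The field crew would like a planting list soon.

My first thought is to order primers around exon 3. But the tassels only tell me that the stock is mutant. They do not tell me that the catalogue has the lesion right.

I remember ebony e^1 in flies, where dark homozygotes can give a wild-type-sized product across the annotated exon 2 insertion. The way out there is e^11, whose deletion of about 500 bp shows by ordinary PCR. Laboratories' results are mixed, and none of this establishes anything about my maize, so I need to test it.

If my site is uninterrupted, every seedling will look wild type, and about three quarters of my calls will be wrong. A transposon primer would not rescue me. Even if a junction amplified, homozygotes would keep the normal band and pass as heterozygotes.

1. Before touching the seedlings, I will amplify across the listed site in last summer's mutants, alongside the normal parent and a water blank. This is the deciding step.
2. If the mutant band is larger or absent, I will check that the DNA amplifies elsewhere and sequence a junction. A confirmed insertion justifies a three-primer assay.
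3. If the band is normal in size, I will drop that assay. For this family, I can sequence both parental lines, find a tightly linked polymorphism and validate it on known genotypes.
4. If any loss-of-function allele would serve in future, I will look for a confirmed deletion, locate it with overlapping amplicons and sequencing, and put primers outside both breakpoints. I would backcross it for about six generations and confirm the phenotype independently. I would judge product loss by protein, since e^11 lacks detectable protein despite elevated mRNA.
5. Whichever assay I use, known heterozygotes must show both alleles with my seedling extraction, and the family should approach 1:2:1.

Only then will I write the planting list.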